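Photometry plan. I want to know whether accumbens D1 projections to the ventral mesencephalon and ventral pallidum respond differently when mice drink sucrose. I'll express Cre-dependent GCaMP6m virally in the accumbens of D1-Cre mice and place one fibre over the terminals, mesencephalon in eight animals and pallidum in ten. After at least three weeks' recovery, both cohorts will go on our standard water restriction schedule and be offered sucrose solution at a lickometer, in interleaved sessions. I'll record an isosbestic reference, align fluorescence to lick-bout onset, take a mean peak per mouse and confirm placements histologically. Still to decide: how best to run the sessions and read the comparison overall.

Let's start with what water restriction does to the comparison. It could cause some stress, and thirst certainly raises the value of fluid. To mislead us, though, it would have to create or reverse a difference between the projections. Both cohorts share the schedule and are tested in interleaved sessions, and mice generally adapt well to monitored restriction. A change in response size is plausible, but a pathway difference produced mainly by stress is unlikely. We simply describe the result as sucrose drinking in water-restricted mice, adding water trials only if we want to claim something specific about sweetness.

Next we consider what a peak measures. Accumbens neurons can pause during consumption, so taking only the maximum could turn a real dip into a small positive value. Terminal brightness and background also differ between sites, which makes a small amplitude difference less informative than a difference in direction or time course. We can handle both in the analysis by keeping the sign of the deflection and showing the full traces.

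So we can run the plan as proposed. We habituate the mice to the tether and schedule until weights and licking are stable, then keep sucrose concentration, time of day and time since water constant, giving supplementary water afterwards. Sessions of roughly 15–20 minutes limit satiation. We define bouts by a preceding lick-free interval of several seconds, correct with the isosbestic channel, and take each mouse's signed peak alongside its mean change over a fixed window, perhaps the first five seconds. After checking placements and that lick rates and bout lengths are comparable, we compare the eight and ten mice directly. A consistent difference, especially in sign or timing, supports the conclusion that the two projections respond differently during sucrose drinking under these conditions.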